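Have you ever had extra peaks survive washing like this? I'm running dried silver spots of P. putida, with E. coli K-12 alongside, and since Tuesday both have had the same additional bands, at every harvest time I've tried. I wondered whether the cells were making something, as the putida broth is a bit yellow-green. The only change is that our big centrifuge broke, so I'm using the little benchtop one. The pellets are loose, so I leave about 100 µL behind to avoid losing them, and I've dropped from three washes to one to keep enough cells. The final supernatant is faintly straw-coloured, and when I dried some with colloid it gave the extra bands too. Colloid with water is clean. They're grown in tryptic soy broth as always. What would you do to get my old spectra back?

This is almost certainly tryptic soy broth carried over by the shorter wash. The straw-coloured supernatant gives the same bands, the colloid is clean, and both species changed together. The yellow-green in the putida is probably pyoverdine, which would not explain the E. coli.

Go back to three washes and remove more liquid each time. Leaving 100 µL and topping up to 1 mL dilutes the broth only tenfold, which leaves plenty to compete for the silver. Three such washes give a thousandfold dilution, and leaving 20 µL gives over a hundred thousandfold.

To get firmer pellets, use 1.5 mL tubes at about 8,000 to 10,000 × g for three to five minutes, checking that the display shows g rather than rpm. Point the hinges outwards so you know where the pellet is, and pipette from the opposite side straight away, finishing with a fine tip. Pellets often loosen in water, so later washes may need longer. If yours is a small fixed-speed spinner, try 10 to 15 minutes. Start with two or three tubes per culture and pool them to cover losses, then resuspend to your usual OD.

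If the pellets stay loose, keep leaving the 100 µL and do four or five washes. Alternatively, collect the cells on a 0.2 µm polycarbonate membrane, rinse with a few millilitres of water three times and resuspend. Keep the time from harvest to spotting close to your old routine, because the cells' own signal changes while they sit in water.

On the next run, dry the final supernatant with colloid beside a spot made with broth diluted a hundredfold. You have washed enough when the extra bands are gone from both the supernatant and the cells, though some ordinary bacterial purine bands in the supernatant are normal. I would repeat anything important measured since Tuesday, because subtracting a broth spectrum will not reliably undo the competition.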